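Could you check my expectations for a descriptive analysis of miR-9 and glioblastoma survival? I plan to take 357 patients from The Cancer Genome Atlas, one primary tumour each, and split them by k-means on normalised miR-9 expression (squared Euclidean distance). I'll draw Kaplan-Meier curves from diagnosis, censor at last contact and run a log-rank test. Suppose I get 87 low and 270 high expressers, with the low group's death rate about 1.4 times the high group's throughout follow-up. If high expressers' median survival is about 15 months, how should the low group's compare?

With a constant hazard ratio of 1.4, the low group's survival curve equals the high group's raised to the power 1.4. At 15 months, when half the high expressers remain alive, about 38% of low expressers should. The low group reaches its median when the high group's survival is about 61%.

If the conclusion later proved misleading, the step invisible to the log-rank test would be the grouping, since miR-9 might track age, IDH status or tumour subtype. An age gap of roughly a decade could produce a hazard ratio of this size. That would change the explanation for the difference, but it would not change the curves or medians in a descriptive comparison. Adjustment becomes necessary only for a claim that miR-9 is independently prognostic or causal.

The low group's median should therefore be about 11 months, roughly four months shorter. Exponential survival gives 15/1.4, or 10.7 months, and a death rate that rises over the first year, as is plausible in glioblastoma, moves this towards 12. If roughly three quarters of the patients have died, the log-rank p value should be around 0.02, supporting an unadjusted association between low miR-9 and shorter survival.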